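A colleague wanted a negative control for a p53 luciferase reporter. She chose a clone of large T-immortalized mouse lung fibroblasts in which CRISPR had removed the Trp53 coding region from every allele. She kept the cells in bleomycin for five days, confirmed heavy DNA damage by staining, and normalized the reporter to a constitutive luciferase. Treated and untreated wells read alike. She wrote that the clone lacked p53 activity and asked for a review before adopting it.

Her conclusion is sound. I would object if it rested on large T alone, because mouse fibroblasts immortalized that way retain p53 and can still switch on its targets under heavy, prolonged damage. Such cells would be an unreliable negative control. Her clone has lost the coding region from every allele, so stronger damage has no p53 to activate. A flat reporter is the expected result, and the staining shows that the drug worked. She should adopt the control as planned and cite the deletion as the reason.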